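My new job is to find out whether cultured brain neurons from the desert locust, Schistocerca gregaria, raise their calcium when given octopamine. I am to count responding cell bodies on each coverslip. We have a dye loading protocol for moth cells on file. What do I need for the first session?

I can't assume the moth dye will transfer. In cultured migratory locust neurons, several common AM dyes barely give a cytosolic signal, whereas Cal-520 AM works in antennal lobe cultures. Mine is another species, so both need testing.

I'll load matched coverslips with the moth dye, Cal-520 AM or nothing, wait one session's length, then apply vehicle, 10 µM carbachol and 5 µM calcimycin with calcium present. Passing means diffuse fluorescence and both responses clearly above vehicle and unloaded controls. I'll use Cal-520 if it passes, unless the moth dye passes with about as many responders, and end every recording with calcimycin.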